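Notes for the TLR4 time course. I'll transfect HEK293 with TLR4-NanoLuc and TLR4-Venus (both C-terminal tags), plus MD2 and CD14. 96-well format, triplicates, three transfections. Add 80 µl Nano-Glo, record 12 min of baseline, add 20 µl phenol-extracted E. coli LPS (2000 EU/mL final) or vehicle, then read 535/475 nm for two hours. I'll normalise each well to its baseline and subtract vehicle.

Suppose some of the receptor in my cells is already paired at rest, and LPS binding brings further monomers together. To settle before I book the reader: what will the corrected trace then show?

Let's draw an LPS well beside a vehicle well and see what cancels. Both start with a ratio made up of NanoLuc spill into the 535 nm channel, chance encounters and transfer within resting pairs. Normalising sets that to one. Any new pair containing both a donor and an acceptor adds transfer, so resting pairs shrink the fractional change without reversing it.

Both wells then go from 80 to 100 µl, diluting the substrate by a fifth and perhaps nudging the temperature, and both consume substrate for two hours. Dimming affects the two wavelengths proportionally, and shared drift comes out with the vehicle. That cancellation would fail if counts neared background, so we should look at the late raw counts, but NanoLuc is bright enough that the main response should be safe.

What doesn't cancel is the LPS preparation itself. Could it alter membranes or the tags directly? Our 2000 EU/mL is roughly 0.2 µg/mL, far too little to colour the well, scatter appreciable light or act as a detergent. The tags are also on the cytoplasmic side, away from the added material. Phenol-extracted LPS can carry lipoproteins, but these act through TLR2, which HEK293 cells largely lack. To imitate pairing, something would have to change Venus brightness or the emission spectrum inside the cell, and we have no good route to that at this dose. Cells lacking MD2 could document specificity, though the prediction doesn't depend on them.

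So, on your premise, the corrected trace will sit at zero through the 12 min baseline and then rise after LPS, perhaps following a brief addition blip. We should expect a modest climb over minutes to tens of minutes, levelling off as the accessible receptors pair, and possibly easing later with trafficking. That positive signal reports additional association above the resting level, so go ahead and book the reader.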